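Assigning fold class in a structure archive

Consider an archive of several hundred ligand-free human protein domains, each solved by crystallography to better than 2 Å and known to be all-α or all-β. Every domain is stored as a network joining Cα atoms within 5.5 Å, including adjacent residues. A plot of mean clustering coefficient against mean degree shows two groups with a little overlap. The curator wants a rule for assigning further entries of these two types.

These averages lose their discriminating power when links extend to 7–8.5 Å, where both architectures form triangles, or shrink to 5.0 Å, where little except the chain survives. Such networks must be rebuilt before the averages are judged. This archive uses 5.5 Å, which already lies in the narrow useful interval, so the plot can be taken at face value. Proceed with an ordinary logistic regression on the two variables, and estimate each class's accuracy on families withheld from fitting. Then construct new entries' networks identically and assign each to the more probable class.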